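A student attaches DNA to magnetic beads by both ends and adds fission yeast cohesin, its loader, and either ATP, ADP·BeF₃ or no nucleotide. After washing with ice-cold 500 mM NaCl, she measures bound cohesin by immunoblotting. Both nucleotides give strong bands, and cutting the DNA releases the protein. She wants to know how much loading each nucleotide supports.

**1. Which step does she most need to add?**

She should incubate half of each washed sample in nucleotide-free buffer with 500–750 mM NaCl for 60 minutes at 32°C, leaving the other half in that buffer on ice. She then saves the supernatants, washes cold and blots. Warm-resistant cohesin divided by input, corrected for halving and compared with the no-nucleotide sample, measures completed loading.

**2. Why was cutting the DNA not enough?**

DNA anchored at both ends behaves like a circle. Without hydrolysis, the loader and Smc3 enclose it in a channel before it enters the main ring. This intermediate withstands cold salt and slides off a cut end, just as loaded cohesin does. Prolonged warm salt removes it while largely sparing loaded rings.

**3. How can she validate the step in this format?**

The conditions come from protein pull-downs, so she should check that her DNA anchors survive warming. A time course should show the analog signal leveling off while the ATP signal persists, and cutting should release the surviving cohesin.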